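A yeast geneticist would naturally assume that leaving Cas9 to cut repeated DNA for days yields more rearrangements than a brief pulse. Yet survivors carry about as many, and most have lost Cas9. Probably the cutting removes its own gene, and cells that continue cutting die.

I mention this because prolonging a hardship can simply fill a population with those no longer subject to it. Now to your plan.

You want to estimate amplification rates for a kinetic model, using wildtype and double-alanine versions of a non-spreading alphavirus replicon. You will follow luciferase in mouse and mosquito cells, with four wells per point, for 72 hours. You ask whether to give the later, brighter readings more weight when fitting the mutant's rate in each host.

Your fit assumes that the alanines stay put, much as the geneticist assumes that Cas9 does. Your escape route is different, since it comes through copying errors, but escapees would again dominate the late samples. Weighting those would inflate the mutant's rate and could build a fictitious host effect into your model.

Wildtype RNA can overtake such a mutant between 48 and 72 hours in mosquito cells without doing so in mouse cells, even though the residues matter in both. So postpone the weighting decision. Harvest RNA with each reading, remove template DNA, and compare sequence traces at both codons with the input. Don't trust a clean 24-hour trace alone, as takeover may barely show by then. If the wildtype share grows, label that curve as reversion, fit no mutant rate to it, and repeat from a newly verified clone.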